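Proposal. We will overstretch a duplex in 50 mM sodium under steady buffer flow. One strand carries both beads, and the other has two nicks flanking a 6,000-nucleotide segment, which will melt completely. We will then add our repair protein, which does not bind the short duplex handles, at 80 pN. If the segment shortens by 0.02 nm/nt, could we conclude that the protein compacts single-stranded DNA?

Review. Shortening after force-melting raises the question of what bears the tension, since two chains joined side by side stretch less than one. An overstretched duplex normally retains its slack complement, and some proteins probably couple it to the loaded strand. That can give about 0.05 nm/nt at 80 pN without compaction, enough to cover your signal.

It requires the complement to be present, however. Yours has no attachment once the region between the nicks melts, and the flow removes it before protein arrives. You are measuring a true single strand that carries the whole load throughout. Proceed as written, and report such a result as compaction at 80 pN.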